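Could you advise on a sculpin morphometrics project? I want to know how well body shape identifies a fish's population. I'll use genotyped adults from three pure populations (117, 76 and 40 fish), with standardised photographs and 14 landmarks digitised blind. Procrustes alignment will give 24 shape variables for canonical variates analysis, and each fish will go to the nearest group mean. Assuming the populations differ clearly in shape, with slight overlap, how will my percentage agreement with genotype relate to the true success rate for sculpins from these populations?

Classifying the same fish used to fit the axes flatters the result, because the axes capture some chance variation. This becomes serious when the number of variables approaches the number of fish, or when real differences are weak. You have 233 fish for 24 variables, nearly ten per variable, and even your smallest group has 40. With clearly distinct populations, real shape differences will dominate the axes, and only a few borderline fish should change assignment under leave-one-out validation. Your percentage agreement should therefore be close to the true success rate, overstating it by roughly a few percentage points.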